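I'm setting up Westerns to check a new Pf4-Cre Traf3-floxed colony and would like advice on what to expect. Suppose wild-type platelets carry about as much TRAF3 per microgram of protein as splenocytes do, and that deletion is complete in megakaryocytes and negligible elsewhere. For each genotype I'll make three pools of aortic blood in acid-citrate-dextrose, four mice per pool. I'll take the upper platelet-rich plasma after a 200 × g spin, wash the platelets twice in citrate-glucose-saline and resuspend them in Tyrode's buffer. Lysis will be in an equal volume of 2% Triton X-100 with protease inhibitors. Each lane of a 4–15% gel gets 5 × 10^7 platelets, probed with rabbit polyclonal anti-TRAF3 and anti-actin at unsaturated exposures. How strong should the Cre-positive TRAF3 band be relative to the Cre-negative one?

The Cre-positive band should be absent or very faint beside a clear Cre-negative band at roughly 60–65 kDa, with actin matched. Platelets inherit their protein largely from megakaryocytes, and Pf4-Cre acts early enough that little TRAF3 should remain to pass on.

What could fill the band back in is contamination by leukocytes, which keep their TRAF3 and each carry roughly 50–100 times a platelet's protein. Because the two have similar TRAF3 per microgram, though, leukocytes would have to supply a large share of the lane's protein to hide the deletion. Mouse blood starts at roughly one leukocyte per 100–200 platelets, and taking only the upper plasma after a 200 × g spin typically reduces that to one per several thousand or fewer. That amounts to a few percent of the protein at most, enough for a trace on a long exposure.

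So expect near-complete loss in all three Cre-positive pools, with the actin-normalized signal somewhere between undetectable and a few percent of the Cre-negative level.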